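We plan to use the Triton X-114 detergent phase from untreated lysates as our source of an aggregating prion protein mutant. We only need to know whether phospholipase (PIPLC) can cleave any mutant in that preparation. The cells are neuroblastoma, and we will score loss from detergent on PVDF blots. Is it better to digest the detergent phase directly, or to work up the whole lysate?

**Best answer:** People often warn that delipidated protein sticks poorly to PVDF, but scoring the detergent side avoids that.

What catches my eye is that you are sorting a clumping protein by a single attachment. Whenever a handle can be tucked inside a clump, some molecules that carry it escape collection. With these mutants, a substantial minority stays aqueous, probably because the lipid is covered. Anyone assessing anchoring across the whole lysate should therefore denature in 3 M guanidine first, then remove it by phase separation before adding enzyme.

You may well leave anchored protein behind too. But your question concerns only what the detergent collects, and molecules outside that preparation cannot change the answer.

So digest the detergent phase directly. Dilute it in PBS with 0.1% Triton X-114, split it, and incubate with or without 8 U PIPLC for 2.5 hours at room temperature. Separate again and compare the detergent lanes.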